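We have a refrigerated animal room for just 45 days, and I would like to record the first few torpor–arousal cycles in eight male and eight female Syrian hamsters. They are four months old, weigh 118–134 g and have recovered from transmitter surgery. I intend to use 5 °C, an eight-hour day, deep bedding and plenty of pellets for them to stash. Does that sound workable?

Those pellets will probably cost you the experiment. Amply supplied hamsters hold off for roughly three months, whereas a shortage after acclimation starts most of them in one.

Get specific approval for restricting food in the cold, including weight-loss and bout-length thresholds for rewarming and refeeding, since failed arousals can be fatal.

Cage the animals individually and leave days 0–20 for acclimation. Resist trimming this period, because lasting cycles appear to depend on it. Hold weights at 115–135 g, offering roughly 8–10 g daily to any that are gaining too much.

On day 21, take out the stashes, spare the nests and offer 10 g. Offer 5 g on day 22 and 3 g every day after that. Never limit water. Both sexes should begin near day 31, leaving you two weeks of recording.

Sample core temperature at least every 90 minutes and count only cycles with unaided rewarming. Observe torpid animals for five minutes daily, calling the veterinarian at once if you cannot see breathing.

Whether chow or richer sunflower kernels should be used is unsettled, so pilot one, tracking weight, onset and arousals.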